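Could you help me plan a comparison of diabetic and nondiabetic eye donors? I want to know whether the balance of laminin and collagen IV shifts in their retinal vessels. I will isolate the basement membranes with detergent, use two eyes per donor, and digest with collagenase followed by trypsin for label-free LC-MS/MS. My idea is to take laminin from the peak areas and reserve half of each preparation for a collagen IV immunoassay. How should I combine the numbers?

Your peak areas will come from peptides that survive both enzymes and are recognized by the search. A tryptic search misses most collagenase fragments of the triple helix. Even so, collagen IV remains a leading component in whole digests of these membranes, at roughly an eighth to a fifth of matrix signal. Intense peptides from its spared NC1 domains might explain this, or it may simply be abundant enough to rank high despite heavy losses. Assuming that you need a separate assay to see it would cost you half your tissue.

1. Begin with pilot replicates. Suspend the washed membranes from two eyes in 150 µL PBS, add 50 µL purified bacterial collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C. Keep all the liquid, because it holds released collagen IV.
2. Reduce with 10 mM DTT for 1 hour at 37°C. Alkylate with 50 mM iodoacetamide for 15 minutes at room temperature.
3. Add 1 µL sequencing-grade trypsin and leave overnight at 37°C. Confirm by centrifugation and microscopy that nothing insoluble remains.
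4. Desalt the whole digest, inject 2 µg in triplicate, and search with trypsin specificity.
5. Divide each protein's area by the total for matrix proteins only, since cellular carryover varies. Record your baseline collagen IV share and chain ratio. Expect α1 at about twice α2, but do not take that as proof of recovery, since equal losses leave it unchanged.
6. Because your conclusion involves collagen abundance, search one digest again with relaxed specificity plus hydroxyproline. If the share rises substantially, try that broader search or NC1 peptide standards.
7. Prepare all donors identically, average their injections, and compare summed laminin area divided by summed collagen IV area between the groups.

Signal may understate collagen content, so absolute amounts would require standards. If the pilot signal is strong, take both proteins from the same digest and report the result as a shift in relative signal.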